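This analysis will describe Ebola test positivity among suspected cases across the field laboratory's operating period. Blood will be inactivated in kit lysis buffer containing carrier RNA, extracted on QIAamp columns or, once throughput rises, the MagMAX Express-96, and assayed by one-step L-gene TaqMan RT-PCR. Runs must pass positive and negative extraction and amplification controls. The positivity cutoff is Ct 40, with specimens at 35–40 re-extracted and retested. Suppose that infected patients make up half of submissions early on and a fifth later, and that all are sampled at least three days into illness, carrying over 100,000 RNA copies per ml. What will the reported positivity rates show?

Silica extraction kits for viral RNA were largely designed for cell-free fluids such as plasma, and they rely on a sample that lyses completely and leaves little inhibitor behind. Plasma from your patients fits that description well. Whole blood brings haem and much more protein, so it is worth asking whether columns and magnetic particles handle it differently enough for the change of platform to mimic a fall in positivity.

The question is how much signal you could afford to lose. As a rough estimate, extracting 50 to 140 µl at 100,000 copies per ml, eluting in 60 to 90 µl and testing 5 µl gives a few hundred to a thousand copies per reaction before losses. That should amplify at around Ct 29 to 33, and most Ebola patients three days into illness will carry far more. Even your weakest specimens would need to lose some thirty- to a hundredfold before detection became unreliable. Differences between working extraction methods are usually a few fold, or one to two cycles. Both methods wash away most inhibitors, a gross failure would show in the extraction controls, and late signals get a fresh extraction. An occasional badly clotted specimen might fail, but that would hardly move the rates.

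Cross-contamination from very high-titre specimens could push the other way, particularly in open plates. However, turning 20% into 25% would require about one in sixteen uninfected patients to be falsely called positive. That is unlikely with clean negative controls and re-extraction of the weak signals that carryover typically produces.

You should therefore see positivity of about 50% early and about 20% later, reflecting the real change in the share of submissions from infected patients. The extraction switch may shift Ct values slightly, which would matter when comparing viral loads, but it should leave the positive and negative calls essentially unchanged.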